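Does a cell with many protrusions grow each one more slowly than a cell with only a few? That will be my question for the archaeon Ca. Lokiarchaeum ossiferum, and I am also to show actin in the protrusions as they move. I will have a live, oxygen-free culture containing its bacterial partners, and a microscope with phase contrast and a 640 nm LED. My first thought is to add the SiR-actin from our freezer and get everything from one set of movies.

I need a different probe and two sets of movies. SiR-actin barely stains living L. ossiferum, and the same goes for FastAct_X, so I would be looking at nearly dark cells that do contain actin. The original far-red FastAct labels both their bodies and their moving protrusions.

For the pictures, I'll dilute FastAct stock 1:1,000 into culture, seal it in an oxygen-free glass chamber and wait at least three hours. The glass stays bare, since poly-L-lysine slows these protrusions. Keeping the cells anoxic, I'll take 50 ms exposures every 20 seconds at 25% LED power. I can call the signal actin only if both the bacterial partners and a probe-free sample stay dark.

The rates matter most. In this species, growth measured in such movies is only around half that of unstained cells, though I can't say whether dye, light, incubation or sample variation is to blame. So I'll fill a second chamber with unstained culture, film it by phase contrast, and take both my protrusion counts and my length gained per minute from there.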